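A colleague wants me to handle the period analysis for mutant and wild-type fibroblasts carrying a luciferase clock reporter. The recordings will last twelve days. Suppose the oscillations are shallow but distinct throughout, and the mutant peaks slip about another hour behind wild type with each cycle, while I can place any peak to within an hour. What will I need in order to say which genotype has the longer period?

Low amplitude would worry me if I had only three cycles, since different estimators can then point in opposite directions. Here the lag builds steadily for twelve days and approaches half a day. That is far beyond my error in locating a peak, and a change of wave shape wouldn't keep adding an hour per cycle for so long.

One standard estimator will therefore give the direction. I'll fit a damped cosine to each culture, compare the genotypes, and, given that drift, report the mutant period as longer.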